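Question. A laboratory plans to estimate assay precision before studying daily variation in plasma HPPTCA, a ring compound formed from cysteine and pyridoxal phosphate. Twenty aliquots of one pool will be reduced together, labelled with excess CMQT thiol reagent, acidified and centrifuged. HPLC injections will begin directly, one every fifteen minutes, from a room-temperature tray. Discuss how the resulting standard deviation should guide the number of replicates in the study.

Model answer. The aliquots are prepared together but measured at different ages, with reactants still in contact. When chemistry continues in a queue, later samples contain less starting material and more product, so they are not true replicates. Waiting also matters for concentrated oxygen-bound haemoglobin, which can lose binding activity during overnight dialysis, probably through oxidative damage of its own making.

Here the wait is on the tray, and the particular reaction increases the signal. Early vials will show little HPPTCA and later ones progressively more. The standard deviation will largely describe this trend, making the assay seem imprecise and prompting extra replicates that cannot remove the bias.

It should therefore not be used. Residual CMQT labels HPPTCA slowly in acid, probably following ring opening. The peak needs about five hours at room temperature to reach a plateau lasting at least 48 hours. Cysteine stays nearly constant and cannot serve as a check. Hold all acidified aliquots and calibrators for five hours, unchilled, before centrifuging. Verify that peak height no longer follows injection order, and calculate replicate numbers from the scatter that remains.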